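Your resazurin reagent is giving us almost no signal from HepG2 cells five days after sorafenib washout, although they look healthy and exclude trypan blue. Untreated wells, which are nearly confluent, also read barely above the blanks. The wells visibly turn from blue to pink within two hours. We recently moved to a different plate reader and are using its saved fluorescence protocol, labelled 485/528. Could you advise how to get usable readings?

The saved protocol is almost certainly the problem. The 485/528 setting is for green dyes such as fluorescein and largely misses resorufin, the pink product, which excites near 570 nm and emits near 585 nm. Your colour change shows that the cells are reducing the reagent.

Create a new protocol with excitation at 560 nm and emission at 590 nm. On a filter instrument, excitation anywhere from 530 to 560 nm with emission around 590 nm will work, provided any dichroic mirror also matches. On a monochromator, keep the bandwidths around 10 to 15 nm so they don't overlap. Read from the top with the lid off, ideally in black plates, and set the gain so an untreated well gives about 80% of full scale. Keep that gain for plates you intend to compare.

To confirm, read one pink well and one cell-free well containing medium and reagent at the new settings. The pink well should be many times brighter. If it isn't, check which filters are physically installed, then the plate definition and read height.

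If you lack suitable filters, measure absorbance at 570 and 600 nm in a clear-bottomed plate. Subtract the 600 nm reading from the 570 nm reading, then subtract the same difference for the cell-free blank. This is less sensitive, but should be ample with such a visible change.

Nearly confluent HepG2 cells can exhaust the dye, which would understate the sorafenib effect. Read at 30, 60 and 120 minutes and choose a time when the untreated signal is still rising linearly, probably while the wells are still purple. Seed fewer cells next time so the controls remain subconfluent.

The 485/528 data can't be corrected, and plates left for hours will probably have overdeveloped. If the cultures are still healthy, however, you can rinse them, add fresh medium and reagent, and repeat the assay on the same wells.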